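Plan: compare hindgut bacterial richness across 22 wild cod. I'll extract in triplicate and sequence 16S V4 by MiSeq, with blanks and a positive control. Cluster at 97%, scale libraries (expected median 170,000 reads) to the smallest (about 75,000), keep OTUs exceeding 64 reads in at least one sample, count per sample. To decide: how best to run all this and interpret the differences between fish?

The median library is about 2.3 times as deep as the smallest, and deeper libraries pick up more rare taxa. For this to distort the comparison, the counts would have to depend heavily on OTUs near the detection limit, with the extra depth left uncorrected. Here, libraries are brought to 75,000 reads, and each retained OTU must exceed about 0.085% in some sample. An OTU at even a tenth of that abundance yields about six reads in the smallest library and is almost always detected. The filter removes most of the depth-sensitive tail, and scaling to whole reads, with values below one dropped, largely evens out the rest. Read depth will not explain substantial differences between fish.

Go ahead with the triplicates randomised across extraction positions and sequenced in one run. Remove chimeras, check the blanks and positive control, then cluster, scale and apply the 64-read filter in that order. Count OTUs in each extract and report each fish's mean and range.

Use the spread among triplicates as the measure of technical noise, for example in a model with fish as a random effect. There are 22 biological replicates. Differences between fish that clearly exceed that noise can be read as real differences in the richness of retained 97% OTUs, which excludes taxa that are rare in every fish.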